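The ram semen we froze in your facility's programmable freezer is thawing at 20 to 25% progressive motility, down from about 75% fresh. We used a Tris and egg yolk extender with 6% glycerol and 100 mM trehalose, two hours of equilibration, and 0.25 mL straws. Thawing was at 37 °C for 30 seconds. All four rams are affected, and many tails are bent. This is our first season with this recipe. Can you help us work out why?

My best bet is osmotic injury, since bent tails in all four rams point to the processing. Your glycerol and trehalose levels are both within the usual range, but trehalose added to full-strength Tris buffer raises it from roughly 325 to over 425 mOsm/kg. Sperm shrink in the extender, then swell abruptly if diluted into isotonic medium while full of glycerol, which curls their tails. Check the osmolality without glycerol, and try 50 mM trehalose with 5% glycerol, adding the glycerol in three portions at 5 °C. After thawing, dilute gradually with warm, glycerol-free extender.

Cold shock is next, and it also bends tails. Extend at 30 °C with 15 to 20% yolk, then cool in a water jacket to 5 °C over 90 to 120 minutes before starting your two hours of equilibration. Prechill the straws and freezer chamber too.

The third possibility is the freezing curve, so ask us to check your run log. A reasonable program is 5 °C per minute to minus 10 °C, then 40 °C per minute to minus 100 °C, followed by plunging. Your thaw is fine.

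To separate these, score motility and tails after extension, cooling, glycerol equilibration and thawing, always on warm slides. A drop on extension or glycerol addition implicates the recipe, a drop on cooling suggests cold shock, and a drop only after thawing points to freezing or dilution. You can test dilution today by comparing an existing straw undiluted and in your usual counting medium. If the tails bend only after dilution, the straws may be better than you think.

Next collection, split the ejaculates between your current recipe, the reduced version and plain Tris and yolk with 5% glycerol. Freeze half of each in the machine and half 4 cm above liquid nitrogen for ten minutes. Aim for 40 to 50% motility, and fall back on your previous recipe or a commercial ram extender if none gets there.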